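A microscopist would naturally assume that a calcium indicator which responds more strongly to one nerve impulse will give bigger peaks during visual stimulation. I read that a newer, faster one gives much smaller peaks, probably partly because its signal fades before building up. Judged by its predecessor's norms, healthy animals look impaired.

The wider point is that a benchmark expects every new case to resemble those it was made from.

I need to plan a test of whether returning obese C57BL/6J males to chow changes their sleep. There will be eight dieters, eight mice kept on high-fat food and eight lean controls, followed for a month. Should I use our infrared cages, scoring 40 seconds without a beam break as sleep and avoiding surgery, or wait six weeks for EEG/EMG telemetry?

The first option also takes a benchmark away from its source. Lean mice are my old indicator, and the other groups are the new one, expected to relate signal to state in the same way. The microscopist gets a false abnormality, whereas I'd risk false normality: beam scoring can erase obese mice's extra hour or two of daily sleep. I'd see nothing for dieting to reverse.

Resetting the norm is harder for me, too. Cutoffs of 20, 30 and 50 seconds also disagree with EEG, and diet can shift sleep without shifting activity to match.

I'll wait for telemetry, use it in all three groups, and confirm that the high-fat mice still gain weight normally. Any beam counts will be reported as locomotor activity.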